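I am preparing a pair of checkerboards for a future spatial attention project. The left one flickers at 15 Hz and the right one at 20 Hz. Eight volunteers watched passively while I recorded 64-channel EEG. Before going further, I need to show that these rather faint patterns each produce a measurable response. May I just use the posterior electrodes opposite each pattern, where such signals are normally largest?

Yes, use those contralateral electrodes. Discard the first 0.5 seconds, detrend, and Fourier transform segments holding whole cycles of both frequencies. Compute |mean(F)|² from the trials' complex coefficients F, and look for narrow peaks above the neighbouring bins at 15 and 20 Hz.

The strongest electrodes can mislead when you compare attended with unattended stimuli, because that difference may lie ipsilaterally and calls for a cluster-based permutation test across the scalp. Your volunteers watched passively, and you only need to establish that a response exists, so the peak sites suit your question.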